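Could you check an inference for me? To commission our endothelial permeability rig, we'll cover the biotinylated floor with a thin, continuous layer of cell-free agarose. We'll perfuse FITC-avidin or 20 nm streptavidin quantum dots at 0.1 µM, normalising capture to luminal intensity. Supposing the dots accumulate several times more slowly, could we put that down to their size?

You'd be explaining a difference in rate by diameter, which is sound only when both probes take the same path. A large probe with a separate way across can overtake a small one. In cultured endothelium, these dots can show about four times avidin's apparent permeability, seemingly because they pass through cell bodies while the protein is confined to junctions.

That shortcut needs cells, however, and your layer has none. Both tracers reach the floor through the same water-filled mesh, where the larger one diffuses more slowly and meets more obstruction. A severalfold lag is just what their diameters would lead you to expect.

So yes, size is the reasonable reading. Image every two minutes for about twenty, flushing out free tracer each time, and compare the normalised slopes as you intended.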